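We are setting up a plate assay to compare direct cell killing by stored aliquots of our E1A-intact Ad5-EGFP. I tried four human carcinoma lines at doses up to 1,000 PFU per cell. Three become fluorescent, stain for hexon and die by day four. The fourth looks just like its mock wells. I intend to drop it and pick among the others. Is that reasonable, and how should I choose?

Most people would discard the unresponsive line and rank the rest by their killing curves, and that is correct here.

The occasion for hesitating is when mouse tumor lines are being chosen for immune studies. Human adenovirus can stall in those cells after making E1A, leaving them dark and viable even though MHC I and CD80 rise and their tumors may respond. There, E1A expression should determine what is kept.

Your cells are human, so that species barrier is absent, and your assay needs cells that the virus kills. Finding E1A in the fourth line would not make it usable.

Plate the other three at consistent densities and apply serial dilutions of one reference aliquot. On day four, subtract the medium blank from each viability reading and divide by the blank-corrected mock value. Fit a dose-response curve to estimate the dose that halves viability, and repeat on separate days. Choose the line with the most reproducible complete curve, then include the reference aliquot on every plate when comparing your stored material.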